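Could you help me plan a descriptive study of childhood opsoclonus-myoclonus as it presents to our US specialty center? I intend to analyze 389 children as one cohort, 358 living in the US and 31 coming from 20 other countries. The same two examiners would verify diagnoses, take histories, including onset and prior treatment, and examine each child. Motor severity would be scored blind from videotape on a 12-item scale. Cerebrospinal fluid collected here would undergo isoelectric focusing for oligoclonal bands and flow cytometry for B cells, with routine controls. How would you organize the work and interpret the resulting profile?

Analyze all 389 children as one cohort, and interpret the result as a profile of opsoclonus-myoclonus at presentation to your center.

Use a standard history form recording age at onset, time to diagnosis, tumor status, relapses, and prior and current treatment. Have the two examiners agree on diagnostic criteria beforehand, standardize the video tasks, and check scoring agreement on a subset. Collect spinal fluid close to the examination, run flow cytometry promptly, and pair the isoelectric focusing with serum.

Children from abroad could arrive later, sicker or more heavily treated, but they make up only 8% of the cohort. If oligoclonal bands were present in 35% of US children and 60% of the others, the pooled figure would be 37%. That two-point shift, from a large difference between groups, is smaller than the roughly five-point margin of a 95% confidence interval. Medians would likewise move little, and everyone shares the same examiners and laboratory methods. Pooling is sound, and residence can simply go in the demographic table.

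Report motor scores and B-cell percentages as medians with interquartile ranges, and band positivity as a proportion with its confidence interval. Then describe these by disease duration and by untreated, currently treated or previously treated status. Bands restricted to spinal fluid indicate intrathecal antibody production, expanded B cells support ongoing neuroinflammation, and correlations with motor scores will show how closely each tracks severity at presentation.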